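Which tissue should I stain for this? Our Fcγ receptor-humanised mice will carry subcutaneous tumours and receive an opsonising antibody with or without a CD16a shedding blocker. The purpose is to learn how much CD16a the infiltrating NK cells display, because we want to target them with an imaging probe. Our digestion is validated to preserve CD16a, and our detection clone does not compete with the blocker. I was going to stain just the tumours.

A hasty report might call the blocker inactive if tumour CD16a came out low. That is a mistake when judging activity, because in such mice the combination can lower tumour CD16a while rescuing it on blood NK cells.

Your question, however, is how much receptor the infiltrating cells display, and tumour staining measures exactly that. A low value means less target for your probe, whatever caused it, and blood values would not change the answer. Stain just the tumours as planned, and compare NK cell CD16a between your groups.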